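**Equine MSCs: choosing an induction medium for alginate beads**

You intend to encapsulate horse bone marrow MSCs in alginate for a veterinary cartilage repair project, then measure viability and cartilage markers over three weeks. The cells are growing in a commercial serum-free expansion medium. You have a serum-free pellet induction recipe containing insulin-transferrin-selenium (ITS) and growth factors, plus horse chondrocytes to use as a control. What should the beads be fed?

**Possible trouble.** A medium can support aggregated cells yet fail the same cells dispersed in a gel. Human marrow MSCs expanded in the defined medium SPE-IV differentiate as pellets in serum-free ITS chondrogenic medium, but die in it when embedded in agarose. Including 5% SPE-IV from embedding onward keeps their viability good at day 10 and still lets them differentiate.

**Relevance to your beads.** That behavior belongs to a particular combination of cells, expansion medium and gel. Neither the death nor the rescue can be assumed for horse cells in alginate, so treat 5% of your own expansion medium as a starting point to test and adjust.

**What to do.**

1. Before committing your stock, make a few beads from one batch of MSCs. Using a single batch keeps donor and passage differences out of the comparison.
2. Divide the beads into two groups as soon as they have set.
3. Give one group the pellet medium unchanged.
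4. Give the other the same formulation containing 5% expansion medium, or 2.5 mL in a final 50 mL. Match the final concentrations of ITS and added induction factors between groups.
5. Feed both groups on the same schedule, including the supplement at every change for the second group.
6. On day 10, apply a live/dead stain to intact beads and compare the groups. Do not dissolve the alginate first, because any damage from recovery would be mixed up with death in culture.

**Checks that can mislead.** Good pellets show that the cells can differentiate in aggregates, which does not establish survival in beads. Healthy chondrocyte beads may also reassure you falsely, since chondrocytes appear to tolerate the agarose conditions in which the human MSCs die.

**Action.** Run the paired beads with the horse MSCs themselves, and choose the medium for the main experiment from their day 10 staining.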